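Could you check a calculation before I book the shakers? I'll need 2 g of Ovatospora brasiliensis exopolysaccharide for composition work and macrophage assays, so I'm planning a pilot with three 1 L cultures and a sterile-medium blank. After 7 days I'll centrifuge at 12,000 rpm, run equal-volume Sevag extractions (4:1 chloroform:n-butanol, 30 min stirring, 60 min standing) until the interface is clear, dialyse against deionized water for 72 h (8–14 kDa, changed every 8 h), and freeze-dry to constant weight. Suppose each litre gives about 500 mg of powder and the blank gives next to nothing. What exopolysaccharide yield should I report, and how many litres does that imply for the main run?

The first thing I notice is that you're measuring yield by weighing whatever stays inside an 8–14 kDa membrane. Salts and small sugars will wash out over 72 hours, but most fungal proteins that survive the Sevag step will stay in the bag and be weighed with the polysaccharide. Your blank shows that the medium contributes almost nothing, though it can't speak for protein the fungus secretes.

Could there be enough to change your booking? A single Sevag extraction can leave plenty behind, but you're repeating it until the interface is clear, which should remove most free protein. What remains is likely to be a minor fraction, some of it bound to the polysaccharide. If I allow 10% purely for illustration, each litre still gives 450 mg of non-protein material, and the volume needed moves from 4 L to about 4.4 L. That fits within the margin you'd leave anyway. Besides, the 2 g you need is this same powder, and its protein content is something your composition work will describe. So I wouldn't adjust the calculation for it.

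Report the yield as about 0.5 g of crude, deproteinized exopolysaccharide per litre of culture at 7 days, giving the mean and standard deviation of the three cultures. The blank correction is negligible, and extraction and dialysis losses are already included because you weighed the final product.

For the main run, 2 g divided by 0.5 g/L is 4 L. I'd add a litre for variation between flasks and handling losses, and keep the same flask size, fill volume and shaking speed so that the pilot yield carries over. Book space for five 1 L cultures, which should give you about 2.5 g.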